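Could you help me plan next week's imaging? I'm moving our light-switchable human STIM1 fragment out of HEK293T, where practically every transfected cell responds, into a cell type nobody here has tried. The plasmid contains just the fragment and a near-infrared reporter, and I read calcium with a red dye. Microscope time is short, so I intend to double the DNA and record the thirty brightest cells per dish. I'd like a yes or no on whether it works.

What stands out is that your plasmid supplies no channel, leaving the fragment dependent on whatever Orai the new cells make. Under those conditions, more actuator can mean less response, so your thirty brightest cells could deliver a false no. This behavior is known from one β-cell line, while several other hosts do fine, so check it directly.

Keep the DNA dose modest and divide your session between the present plasmid and a version expressing human Orai1 from the same transcript. Image whole fields, retaining barely labeled cells and those that do nothing. Collect F0 before any blue exposure, then score (F − F0)/F0 after roughly 100 seconds of stimulation.

For each construct, plot both the score and F0 against reporter signal, testing correlations in both directions. The F0 plot helps reveal whether high baselines are depressing the scores.

If the fragment alone works mainly in dim cells, your answer is yes, at lower expression. If added Orai1 gives good responses across the brightness range, use that version, unless you mean to study the native channels.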